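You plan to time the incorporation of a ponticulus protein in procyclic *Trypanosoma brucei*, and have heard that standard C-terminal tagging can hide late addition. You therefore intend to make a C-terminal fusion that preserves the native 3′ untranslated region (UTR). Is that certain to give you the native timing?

No. C-terminal tagging does disrupt the old-flagellum enrichment that two ponticulus subunits show with N-terminal mNeonGreen. Keeping the UTR should help if altered regulation is to blame, but the trouble may lie in the tag, which your construct still carries.

1. Include an N-terminal line with its native 3′ UTR, since comparing termini is the main safeguard. Add a standard C-terminal line to isolate the UTR's contribution.

2. Give all three mNeonGreen. A sluggish fluorophore can make every line look late together.

3. Image cells with one nucleus and two kinetoplasts, which offer a posterior new flagellum beside an old one. Plot new-to-old background-subtracted intensity per unit length against new flagellum length, so that like stages are compared.

4. Compare the C-terminal lines. Enrichment that returns with the native UTR points to regulation, while continued disruption points towards the tag.

5. Treat your construct as a diagnostic. Either end might be sensitive to tagging, so wherever the termini disagree, take the timing from antibody staining or electron microscopy of untagged cells.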